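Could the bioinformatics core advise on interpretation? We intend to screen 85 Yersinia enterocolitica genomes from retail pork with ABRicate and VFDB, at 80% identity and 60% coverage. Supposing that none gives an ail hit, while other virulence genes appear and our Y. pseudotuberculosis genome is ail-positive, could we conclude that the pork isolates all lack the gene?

Both of your reassurances concern something other than the version you would be declaring absent. A detector tuned to one species' molecule may be blind to its counterpart in the next. Fly researchers meet this with an antibody that recognises a germ cell marker from only one parent species, so that occupied parts of hybrid ovaries look empty.

Your database sequence is that antibody, and any pork isolates carrying ail could be those apparently empty regions. You would understate carriage, and might wrongly file the whole collection under biotype 1A.

So you could not conclude that. This screen can give precisely the pattern you describe however many Y. enterocolitica carriers are present, probably because the reference is too distant. Send us a known carrier of biotype 2/3 or 4 to run identically. We will also annotate your assemblies and verify candidates against the species' own ail. Pending that work, the defensible wording would be: "The screen returned no ail hits, but can miss the gene in this species, so carriage remains undetermined."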